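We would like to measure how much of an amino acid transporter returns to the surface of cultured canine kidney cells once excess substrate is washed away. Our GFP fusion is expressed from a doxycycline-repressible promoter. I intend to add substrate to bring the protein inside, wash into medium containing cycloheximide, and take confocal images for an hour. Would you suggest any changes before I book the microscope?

Spend your first session testing whether cycloheximide alters the recovery you want to measure. People normally take recycling in the drug for granted, but there is a clear exception in yeast. Plasmid-expressed Fur4-GFP, a uracil permease, returns to the surface when starved *vps37Δ* cells get glucose back, and 0.1 mg/ml cycloheximide makes that return undetectable. Even normal removal of your transporter from the surface in the drug would not show that the rest of its trafficking is intact.

1. Choose a cell line and conditions in which the transporter recycles.
2. Turn off expression with doxycycline, allowing time for the existing message to decay. You will need to work out that interval for your construct.
3. Treat a non-recycling line identically, as a control for surface signal from leftover synthesis.
4. Internalize the transporter with substrate in matched dishes.
5. Wash out the substrate. Give half the dishes of recycling cells your intended cycloheximide dose and the rest vehicle alone.
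6. Image for an hour and compare the gain in surface fluorescence.

If neither set recovers, the test is uninformative, and you should repeat it with another line or different conditions.

Why would a translation inhibitor stop an existing protein from coming back? Nobody knows. The effect has not been established in mammalian cells, with other cargoes or at other doses, and there is no mechanism from which to predict how your transporter will behave.

Let the paired dishes decide. If they recover equally, keep cycloheximide for your chase, knowing that it won't serve to block recycling. If the transporter comes back only in the vehicle dishes, run the project with doxycycline shutoff alone.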